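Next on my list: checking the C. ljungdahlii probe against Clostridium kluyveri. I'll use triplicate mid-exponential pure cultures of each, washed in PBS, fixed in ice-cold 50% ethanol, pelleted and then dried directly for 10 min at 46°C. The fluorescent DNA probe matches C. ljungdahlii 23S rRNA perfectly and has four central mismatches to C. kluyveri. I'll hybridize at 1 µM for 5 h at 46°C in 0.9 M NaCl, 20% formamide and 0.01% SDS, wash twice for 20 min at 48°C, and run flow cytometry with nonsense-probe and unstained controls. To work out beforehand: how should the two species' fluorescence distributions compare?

I'll start with whether the probe could stay bound to C. kluyveri. Four central mismatches in a typical short probe should lower the melting temperature by very roughly 15°C or more, leaving only short perfectly paired stretches. With 20% formamide at 46°C and two washes at 48°C in the usual reduced-salt buffer, that duplex should not survive. The 1 µM probe and long incubation could add some nonspecific sticking, but the nonsense probe will show how much.

Next I wonder whether the probe will get into these Gram-positive cells. Ethanol fixation generally suits them, five hours allows ample diffusion, and mid-exponential cells should contain thousands of ribosomes. Poor entry would have to affect most cells to erase the difference, whereas I would expect at most a dim minority.

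Drying the pellet directly could leave clumps, which would look like bright events. Ten minutes mostly removes residual ethanol, though, and thorough resuspension with singlet gating should keep aggregates from shifting either main peak.

I expect C. ljungdahlii to form a clearly brighter population, as a rough estimate tenfold or more above its nonsense-probe control, depending on the dye and site accessibility. It may be broad, with a small dim tail. C. kluyveri should overlap its own nonsense-probe control, perhaps slightly above unstained cells, with little overlap between the species. I would run this as planned, judging each species against its own controls because their autofluorescence may differ.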